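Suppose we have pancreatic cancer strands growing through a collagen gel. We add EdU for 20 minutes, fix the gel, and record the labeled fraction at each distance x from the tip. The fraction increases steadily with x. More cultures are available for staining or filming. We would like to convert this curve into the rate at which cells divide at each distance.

Begin with stationary cells passing through the cycle at a steady rate r(x). A phase lasting T then occupies a fraction of roughly r(x)T. Hence G2/S ≈ T(G2)/T(S), which is independent of position when durations are uniform. Under these assumptions, EdU is proportional to division.

Now let G2 cells approach the tip at speed v. A cell found at x, a time a after finishing S, finished it at x + va. Neglecting random motion and boundaries, divisions at x therefore follow S(x + vT(G2)), and

G2(x)/S(x) ≈ [T(G2)/T(S)] × S(x + vT(G2)/2)/S(x).

Replication at the rear thus feeds division in front. Arrivals accumulate at the tip, raising G2/S, so leaders can divide most with the lowest labeling. Two-color FUCCI adds S and G2 together, allowing their opposing slopes to cancel.

This gives two tests. First, measure G2/S along the strand, counting cytoplasmic cyclin B1 without phospho-histone H3 as G2. Second, vary EdU exposure from 15 to 120 minutes and fix immediately. Unlabeled G2 cells have ages exceeding the pulse and should lie farther forward.

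Evidence for such drift is mixed across labs, so compare the prediction with live divisions per cell-hour.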